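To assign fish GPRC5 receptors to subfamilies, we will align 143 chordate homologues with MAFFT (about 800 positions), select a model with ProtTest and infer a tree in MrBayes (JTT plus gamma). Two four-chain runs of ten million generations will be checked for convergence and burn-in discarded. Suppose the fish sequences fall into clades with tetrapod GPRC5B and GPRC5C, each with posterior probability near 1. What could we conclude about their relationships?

One consideration is whether another inference method would group these sequences differently. Bayesian and maximum likelihood analyses of the same alignment under JTT plus gamma use the same likelihood, so disagreements mainly concern short, weakly supported branches. Posterior probabilities often exceed bootstrap values, but changing the assignment would require whole fish groups to move between paralogous subfamilies. That is unlikely for well-supported groups descending from ancient duplications, although their internal order could shift.

Alignment quality also deserves thought, because 800 positions considerably exceeds the length of a typical GPRC5 protein, implying many gapped columns. To mislead, those regions would have to overwhelm the signal from the shared seven-transmembrane core. They are more likely to disturb fine branching than subfamily membership.

Given convergence and a root outside these clades, the fish sequences can be assigned to the GPRC5B and GPRC5C subfamilies as orthologues of the corresponding tetrapod receptors, or co-orthologues where fish have additional duplicates. Each is more closely related to its tetrapod counterpart than to fish receptors of the other subfamily, so the duplication separating B and C preceded the split between those fish and tetrapods. The tree alone does not establish conserved ligands or functions.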